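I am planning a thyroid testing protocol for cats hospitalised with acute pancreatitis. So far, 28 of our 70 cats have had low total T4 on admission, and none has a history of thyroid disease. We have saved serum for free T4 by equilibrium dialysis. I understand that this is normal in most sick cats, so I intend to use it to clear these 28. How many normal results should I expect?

Ask your laboratory for its results in sick euthyroid cats with low total T4, using its current kit and reference interval. Figures for all sick animals include those with normal total T4, whose free T4 is seldom low, so they flatter the test in patients like yours.

In sick euthyroid dogs with low total T4, anywhere from about 40% to nearly all have normal dialysis results. Laboratories disagree for unknown reasons, and measurement conditions can shift the proportion greatly. That limited evidence may not transfer to cats, so pilot some of your sera, keeping to one laboratory and one thaw.

If only pooled feline figures exist, estimate the normal proportion as 1 − f/t, where f and t are the fractions with low free and low total T4. First check that low free T4 occurs only with low total T4 and that high results are rare, since sick cats can have raised free T4.

A low result during illness does not establish hypothyroidism. Retest after recovery, provisionally borrowing the canine interval of two to four weeks after discharge.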